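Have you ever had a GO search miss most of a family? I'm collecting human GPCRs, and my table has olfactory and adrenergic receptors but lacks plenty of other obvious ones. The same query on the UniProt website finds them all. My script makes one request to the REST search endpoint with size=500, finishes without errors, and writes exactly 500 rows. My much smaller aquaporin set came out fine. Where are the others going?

The others are on pages your script never requests. UniProt's search endpoint returns at most 500 records per page, so your aquaporins fitted and your GPCRs didn't. Either of these will fix it:

- The easiest is to use https://rest.uniprot.org/uniprotkb/stream with the same query, fields and format, dropping size. It returns everything in one response.
- For very large downloads or an unreliable connection, keep the search endpoint and follow the URL marked rel="next" in the Link response header until there isn't one. Keep only the first header row when combining TSV pages.

Have the script check its unique accession count against the search endpoint's x-total-results header. Expect roughly 800 reviewed human GPCRs, about half olfactory, depending on your query. Rerun any earlier sets that also have exactly 500 rows.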